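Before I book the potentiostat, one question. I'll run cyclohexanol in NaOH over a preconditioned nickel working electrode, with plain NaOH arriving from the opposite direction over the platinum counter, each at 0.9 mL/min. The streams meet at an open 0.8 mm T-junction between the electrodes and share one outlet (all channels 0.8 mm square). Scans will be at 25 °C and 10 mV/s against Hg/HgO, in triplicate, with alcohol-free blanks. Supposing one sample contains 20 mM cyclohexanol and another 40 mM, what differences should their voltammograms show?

In alkali, the nickel surface is oxidised from Ni(OH)₂ to NiOOH, which oxidises cyclohexanol and is thereby reduced again. This regeneration adds anodic current and leaves less NiOOH to be reduced on the return sweep.

The open junction could conceivably let alcohol reach the platinum, or counter-electrode products reach the nickel. However, each stream approaches at about 23 mm/s. With a diffusion coefficient of roughly 10⁻⁹ m²/s, the Péclet number is around 20,000, so diffusion cannot carry appreciable material upstream. The Reynolds number is only about 20 in each inlet, so the streams should meet smoothly and leave together. Crossover should be negligible.

The more relevant limit is that the reaction with NiOOH is fairly slow and surface sites can begin to saturate. Doubling the alcohol therefore need not double the catalytic current, although this affects the size of the difference and should not reverse it.

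Both samples should show nickel oxidation at roughly 0.45 to 0.55 V against Hg/HgO, depending on NaOH concentration. The 40 mM sample should give more anodic current at and just beyond that wave, a smaller NiOOH reduction peak on the return, and a similar onset, perhaps with the anodic maximum shifted slightly positive. After blank subtraction, its catalytic current should be up to twice that at 20 mM, and probably somewhat less than twice. The comparison is best made at a fixed potential below substantial oxygen evolution, and the cell is suitable as planned.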